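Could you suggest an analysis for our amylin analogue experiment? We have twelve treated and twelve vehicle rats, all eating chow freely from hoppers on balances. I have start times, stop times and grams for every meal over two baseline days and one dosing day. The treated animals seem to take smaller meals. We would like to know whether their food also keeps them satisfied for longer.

Work from how full each rat is when it stops eating. Rats often start a meal with food still in the gut, so dividing the next interval by meal size would flatter your treated group's small meals. It would also count baseline waiting as an effect of food.

First, set fullness to zero after a long pause in the baseline days. For each subsequent meal, calculate

end fullness = max(0, √(previous end fullness) − k × gap/2)² + grams,

where gap is the time since eating last stopped. This follows from square-root emptying. Use a single k, chosen to predict held-out control intervals best.

Next, pair every complete interval with the fullness at its start. Fit `interval ~ fullness * group + (1 | animal)` to the dosing day, separating light from dark but carrying fullness across the switch. The intercept estimates baseline waiting, and the slope estimates delay per gram. Compare slopes and predicted intervals at equal fullness, then rerun at 0.5k and 1.5k.

Finally, measure emptying independently. Amylin analogues can slow it, which could resemble greater sensitivity to fullness.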